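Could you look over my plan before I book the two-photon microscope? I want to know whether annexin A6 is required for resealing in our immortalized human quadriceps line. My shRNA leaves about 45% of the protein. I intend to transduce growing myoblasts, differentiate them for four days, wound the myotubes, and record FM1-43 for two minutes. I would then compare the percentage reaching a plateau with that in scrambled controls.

Make cell loss at one hour your main endpoint, and use gridded dishes so you can find each myotube again. With that much protein remaining, perhaps half your traces could drift or plateau too high to interpret, concealing cells that later die.

Move transduction to about eight hours after the switch to differentiation medium, unless you know your depleted myoblasts fuse. Verify depletion by immunostaining myotubes.

Photograph and number targets and unwounded neighbors, noting their squares. Wound in 2 mM calcium at a dose most controls tolerate, and label the traces repaired, unrepaired or undetermined. An hour later, rephotograph every square. Report missing wounded cells over all wounded cells, including those with undetermined traces. Aim for roughly 100 per condition over five independent experiments, and confirm with a second hairpin.

This approach has had mixed results elsewhere, so check in your first session that neighbors remain attached, remaining cells are viable, and clear dye failures tend to disappear. Weak adhesion or lingering dead cells would invalidate the count.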